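Comparing an enzyme's rates on two substrates is supposed to tell you which it prefers. But offer one sugar-splicing enzyme solid cellulose, and it can look misleadingly slow. It probably gets stuck on the fibres, within reach of very few chains.

Now take beads coated with DNA designed to catch lead. In dilute buffer they catch it even with the wrong DNA, because the backbone and support bind metals too. In both assays, unplanned sticking may be read as specificity.

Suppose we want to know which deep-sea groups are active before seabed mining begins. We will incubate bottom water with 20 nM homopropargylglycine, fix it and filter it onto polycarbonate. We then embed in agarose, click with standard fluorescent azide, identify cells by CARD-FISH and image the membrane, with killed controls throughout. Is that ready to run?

Look for the moment when something dissolved touches a solid nobody regards as a reagent. Many weak contacts can add up to a firm hold. Our solid is agarose, and our counterpart of the lead or enzyme is dye. Embedding first roughly doubles background, possibly because dye stays behind. Killed controls then push the threshold above faint living cells, and we record active groups as idle.

So change the order. Click unembedded filters, wash three times, and only then embed in 0.1% agarose and hybridise. Pilot that combination for cell and signal retention. Two further changes you simply have to know. Click with 5–10 µM picolyl azide for 30 minutes, because standard azide finds about half as many cells. And transfer the cells onto slides coated with 3% gelatine, leaving roughly a third of the background.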